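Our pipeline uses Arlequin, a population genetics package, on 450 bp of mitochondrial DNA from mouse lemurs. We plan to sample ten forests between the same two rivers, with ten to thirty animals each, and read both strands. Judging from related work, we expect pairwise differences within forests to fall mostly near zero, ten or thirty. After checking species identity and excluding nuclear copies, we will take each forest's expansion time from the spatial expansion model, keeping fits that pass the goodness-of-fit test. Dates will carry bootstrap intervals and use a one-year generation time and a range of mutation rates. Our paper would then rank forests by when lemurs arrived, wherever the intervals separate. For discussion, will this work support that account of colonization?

Ten differences in 450 bp amount to 2.2% divergence, and thirty to 6.7%. Those are deep splits within a species, but your identity checks, exclusion of nuclear copies and reading of both strands make artifacts an unlikely cause. The mutation rate is uncertain, though changing it rescales every forest together and leaves the ranking alone. The same goes for generation time.

What matters is which event those differences date. At an illustrative rate of 10% per site per million years, two lineages gain one difference about every 11,000 years. Your peaks then correspond to common ancestors roughly 110,000 and 330,000 years ago. By comparison, lemurs advancing just 100 meters a year would cross 100 kilometers of suitable habitat in 1,000 years, adding about a tenth of a difference. Even with a tenfold faster clock, that whole advance would be worth about one mutation, against peaks twenty mutations apart.

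So most of the variation probably predates arrival in any particular forest. Pairs near zero are close maternal relatives, as expected when females stay near home, while distant pairs belong to old lineages brought in by founders or later migrants. Arlequin's spatial model treats each sample as one deme in a larger expanding population, so its time parameter refers to that wider expansion. Two forests settled on the same day could differ threefold in estimated age simply because drift left them different lineages.

Your statistical checks would not catch this. Thirty animals give 435 pairs, but all share one genealogy, and a few individuals can decide which peak the model follows. The fit test has little power, and the bootstrap assumes the fitted model, so even separated intervals need not mean different arrivals.

I am quite confident that this work will not support a colonization ranking, as it risks ordering forests by the ancestral lineages they happened to retain. I would frame the paper around regional maternal history, showing how those lineages are shared among forests.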